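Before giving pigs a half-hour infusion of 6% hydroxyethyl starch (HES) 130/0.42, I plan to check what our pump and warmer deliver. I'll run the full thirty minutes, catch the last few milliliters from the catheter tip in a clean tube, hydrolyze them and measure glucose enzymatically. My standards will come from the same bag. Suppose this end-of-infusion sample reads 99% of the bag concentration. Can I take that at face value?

Your sample never passes through a pig. The enzymatic assay detects only unsubstituted glucose, so it reads low when the starch is more substituted than its calibrator. In plasma from infused pigs, it can read about a fifth below a total-glucose assay by the end of infusion, probably because lightly substituted material is cleared first.

Fluid caught from the catheter contains undegraded HES identical to your standards, so your calibration is right. Take the 99% as read, and conclude that the line is delivering full-strength solution within your assay's precision.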